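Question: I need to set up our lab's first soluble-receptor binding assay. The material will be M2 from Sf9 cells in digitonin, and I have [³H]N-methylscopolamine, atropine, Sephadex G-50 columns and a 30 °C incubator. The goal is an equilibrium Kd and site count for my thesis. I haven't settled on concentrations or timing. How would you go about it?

Best answer: The choice needing most thought is how you will know that the mixture has come to rest. People commonly calculate a wait from one rate constant, or take the time of greatest signal. Both shortcuts presume a one-way approach to the final value. When rapid filling is followed by a sluggish reorganization, the signal can climb too far and take hours to come back.

For your receptor, the filling is ligand association, and the reorganization seems to be a drift of sites into weaker binding. Cooperativity within oligomers might explain it, but that is unproven. Either shortcut would put an exaggerated affinity or site count into your thesis.

Expect binding to peak around 20 minutes, drop markedly, and remain unchanged between 9 and 21 hours. Five dissociation half-lives, or about three hours, is too short, even with a perfectly single-exponential off-rate. Plan on about 15 hours.

Begin with time courses at 1, 10 and 100 nM, each with atropine blanks. Take several points in the first hour, followed by 3, 6, 9, 15 and 21 hours. If you fit the decline, leave its final level free, because forcing it to zero assumes that the receptor is dying. Provided that all three have levelled off, run a 15-hour saturation series spanning about 0.3 to 300 nM. The Kd should be near 10 nM, and your time-course endpoints should lie on that curve.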